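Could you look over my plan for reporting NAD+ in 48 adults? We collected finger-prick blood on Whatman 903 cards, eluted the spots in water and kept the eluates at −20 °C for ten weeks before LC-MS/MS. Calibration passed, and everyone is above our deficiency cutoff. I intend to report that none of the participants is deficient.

Hold that conclusion. Measured NAD+ falls on cards, but in water eluates it can rise roughly 1.5- to 2.7-fold, even at −20 °C, probably through surviving enzymes. Your high readings therefore cannot exclude deficiency, and the rise varies too much to correct.

Collect again on guanidinium-coated cards, refrigerate them and elute promptly in water with labelled internal standard. Analyse immediately, or add two volumes of acetonitrile (67%) before freezing. Evidence in deficient people is lacking, so check that stored aliquots, including low samples, read 85–115% of their initial values.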